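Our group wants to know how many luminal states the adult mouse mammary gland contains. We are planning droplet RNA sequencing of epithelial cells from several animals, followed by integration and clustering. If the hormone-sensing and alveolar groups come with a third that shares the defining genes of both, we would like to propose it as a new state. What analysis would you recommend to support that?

When two cells receive the same barcode, their profile looks like the average of two cell types, with extra RNA and no new genes. Some apparent luminal intermediates in this tissue fit that description, including after sorting and at abundances that loading cannot explain. Co-expression and size therefore won't establish your state.

Before integrating, cluster animal by animal and require all of the following for removal.

- The group has elevated transcript and gene counts.
- It has no distinguishing markers. Score the cell cycle so that you preserve Mki67-positive dividing cells.
- DoubletFinder calls are concentrated in it. A practical setup is a 20% expected rate, pN = 0.25 and individually chosen pK.
- Its mean expression matches a synthetic doublet, made by averaging both parents' mean normalized profiles. Use a correlation of 0.99 or more as a working guide, and check against either parent alone.

Repeat after merging, at 10%. Call anything removed putative doublets, as some barcodes may be real intermediates. If the group survives, stain the loading suspension for nuclei and a marker of each lineage, compare attached pairs with single double-positive cells, and base your proposal on the single cells.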